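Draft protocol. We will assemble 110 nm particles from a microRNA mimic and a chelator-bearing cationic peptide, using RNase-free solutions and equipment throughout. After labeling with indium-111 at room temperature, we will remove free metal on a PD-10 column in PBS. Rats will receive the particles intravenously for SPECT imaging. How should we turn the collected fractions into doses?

Comments. RNA degradation at the bench is the usual fear, and your RNase-free handling addresses it.

What remains unknown is the size of an electrostatic assembly after purification. A step that removes one contaminant can create another by making particles stick together, probably through exposure to resin and reduced repulsion in saline.

PD-10 desalting into PBS can do this to siRNA/polycation particles, giving micron-scale aggregates that could exaggerate lung uptake. Filtration can restore their size distribution with roughly 80% recovery. For your peptide particles, both the problem and the cure need testing.

1. Rehearse with nonradioactive indium, measuring size after labeling and after desalting.
2. Pool the richest fractions, about 1 mL, and pass them through a sterile 0.22 µm PVDF filter.
3. Measure recovery, and require one size population with a polydispersity index below about 0.3. On an agarose gel, free RNA should appear only when heparin is added.
4. If these checks pass, filter the radioactive pool likewise, measure the filtrate's activity and particle concentration, and calculate each rat's dose from those values.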